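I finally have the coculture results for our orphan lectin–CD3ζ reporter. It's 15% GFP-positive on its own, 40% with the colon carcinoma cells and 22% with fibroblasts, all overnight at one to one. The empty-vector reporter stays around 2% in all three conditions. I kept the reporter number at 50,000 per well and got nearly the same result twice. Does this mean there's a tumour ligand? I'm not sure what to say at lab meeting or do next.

It might, and it's worth pursuing, but you haven't shown a tumour ligand yet. At lab meeting I'd say, "In two experiments, the reporter showed receptor-dependent basal activity that rose more with carcinoma cells than with fibroblasts. That is consistent with a cell-associated ligand, and I'm now testing specificity." Show the raw percentages and plots, pointing out the increases of 25 and 7 percentage points.

The 15% baseline could come from an abundant chimera clustering by itself or from the lectin recognising glycans on the reporter cells or in serum, so don't call it ligand-independent yet. Sorting for lower surface expression may reduce either, but won't tell them apart. Cells that close to threshold can be pushed over by adhesion or costimulation, which the empty vector doesn't control for.

The most useful next experiment is to repeat the coculture alongside an unrelated lectin–CD3ζ reporter with similar expression and, ideally, similar background. If that also rises, suspect a general boost from the carcinoma cells. If only yours does, a ligand becomes much more likely. A predicted binding-site mutant or a blocking antibody would strengthen the case. Try these on reporters alone too, allowing about 48 hours of blocking for existing GFP to clear. A lower baseline would suggest that the culture already contains a ligand, which the carcinoma may simply have more of.

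Keep 50,000 reporters per well and try 12,500, 25,000, 50,000 and 100,000 targets in triplicate, with plate-bound antibody against the receptor or its tag as a positive control. Identify reporters with CD45 or a tracking dye and gate on live singlets, since targets in the gate distort the percentages. Include conditioned medium to see whether a soluble factor is enough. Add other carcinoma lines and normal colon epithelial cells if you can, because the difference from fibroblasts could simply reflect cell type.

If it holds up, stain the targets and the parental reporter cells with a lectin–Fc fusion in calcium-containing buffer, with EDTA and irrelevant Fc controls. Multimerise it before trusting a negative, as lectin binding is often weak. Sialidase or kifunensine treatment of the targets can then test glycan involvement, with a CRISPR screen as the fallback for identifying the ligand.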